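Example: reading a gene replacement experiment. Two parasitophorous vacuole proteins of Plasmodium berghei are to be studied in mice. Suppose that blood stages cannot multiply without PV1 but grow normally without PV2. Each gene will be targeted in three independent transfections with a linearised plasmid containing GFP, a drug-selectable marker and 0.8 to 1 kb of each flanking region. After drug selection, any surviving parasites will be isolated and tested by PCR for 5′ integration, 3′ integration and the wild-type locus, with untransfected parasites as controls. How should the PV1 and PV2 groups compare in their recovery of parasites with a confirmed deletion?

Replacement by double crossover relies on efficient homologous recombination, a genome in which one event removes the gene, and mutants that can multiply during selection. The standard rodent malaria protocol was developed in P. berghei blood stages, which are haploid and integrate linear DNA almost entirely by homology. Arms of 0.8 to 1 kb are adequate. Because selection takes place in the blood, only the last requirement separates the two genes.

A locus might resist recombination, making a dispensable gene look essential. To erase the contrast, however, PV2 targeting would have to fail in all three transfections. Dispensable P. berghei genes are generally accessible with such constructs, and nothing here suggests an exception. This possibility would matter more if essentiality were being inferred from failure alone, whereas here it is given.

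Drug resistance can also arise without deletion, through retained plasmid, integration elsewhere or, rarely, targeting of a duplicated locus. Such survivors may even express GFP, but they retain the wild-type gene, so the three PCRs distinguish them from true knockouts.

PV2 should therefore yield confirmed deletions in most or all transfections, with resistant parasites typically appearing in roughly one to two weeks. Isolated lines should give both integration products and no wild-type product, although the initial populations may be mixed. PV1 should yield no confirmed deletions, because parasites that lose it cannot multiply. Those mice will either remain negative or carry parasites that retain PV1. Untransfected controls should give only the wild-type product.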